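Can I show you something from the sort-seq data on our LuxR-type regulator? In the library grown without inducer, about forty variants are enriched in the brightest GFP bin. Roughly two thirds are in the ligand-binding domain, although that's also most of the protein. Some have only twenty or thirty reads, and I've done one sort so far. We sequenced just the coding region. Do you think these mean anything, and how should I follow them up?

Some could well be real constitutive variants, since ligand-binding domain substitutions can make LuxR-type proteins active without inducer. For now, though, they're only candidates. Twenty or thirty reads could come from one missorted cell, and two thirds falling in most of the protein is what chance predicts. Promoter, reporter or copy-number mutations would also be invisible to your sequencing.

I'd repeat the sort twice from independent cultures, with and without inducer, gating on singlets and sequencing every bin plus the input. Aim for at least 100 cells per variant and score each across all bins. Your existing data offer a quick check: if stop codons and synonymous variants reach the top bin at a similar rate, you're mostly seeing background. Several different substitutions at one position are much more encouraging.

Meanwhile, rebuild the best eight to ten in clean backbone and a fresh reporter strain, which leaves hitchhiking mutations behind. Measure them by flow beside wild type and empty vector, with a full inducer titration. Raised baseline with a left-shifted curve suggests sensitisation, while high, flat output suggests constitutive activity. Blot the ones that hold up, since extra protein alone can raise the baseline, and only then map them onto a structure. If a rebuilt variant is dark, drop it.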